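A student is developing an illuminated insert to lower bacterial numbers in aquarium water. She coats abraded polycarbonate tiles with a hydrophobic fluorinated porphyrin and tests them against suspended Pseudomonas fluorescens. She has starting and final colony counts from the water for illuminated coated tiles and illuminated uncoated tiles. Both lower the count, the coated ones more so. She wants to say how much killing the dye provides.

**Can she subtract the uncoated result?**

She cannot safely do so, because the bacteria touch a different surface on coated tiles. Although a water-repellent film might seem stickier, a fluorinated one can nearly eliminate the loss to roughened plastic. If bare tiles take up half the cells and coated tiles almost none, subtraction wrongly denies the dye about 0.3 log.

**What should she measure and calculate?**

She needs both tile types in light and darkness, at least in triplicate under matched conditions. For each, L = log10(starting count / final count). Assuming independent losses, the dye's effect is [L(coated, light) − L(coated, dark)] − [L(uncoated, light) − L(uncoated, dark)]. The second bracket corrects for lamp damage.

**When does the dye deserve the whole reduction?**

It does when coated tiles lose almost nothing in darkness and the uncoated runs agree, however large their loss. Reduced adhesion has little evidence behind it across species or on fouled surfaces, so she must check. If coated dark loss is substantial, she should also recover and plate attached cells and compare total survivors.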